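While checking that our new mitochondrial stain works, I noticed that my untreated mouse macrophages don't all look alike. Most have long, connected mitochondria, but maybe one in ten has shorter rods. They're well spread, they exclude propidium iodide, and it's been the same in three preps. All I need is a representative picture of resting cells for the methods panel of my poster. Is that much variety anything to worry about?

No, that's normal for resting macrophages. Mitochondria constantly fuse and divide, so any snapshot catches some cells with shorter rods, and cells also differ in metabolic state and cell cycle stage. Yours are well spread, exclude propidium iodide and look the same across three preps, which is what you'd expect from a healthy culture and a working stain.

Go ahead and take the picture. A few choices will help it work on a poster:

- Pick a field with several cells, most showing the long, connected network. If one with shorter rods is in the frame, leave it in, since that's what your cultures look like. If there's only room for one cell, choose a typical one from the majority.
- Use a 60x or 63x oil objective if you have one, and focus near the coverslip, where the thin cytoplasm shows individual tubules best. On a confocal, a maximum projection of a short z-stack keeps tubules from looking broken where they leave the focal plane.
- If the cells are live, keep them warm and the light low, because prolonged illumination can fragment mitochondria. Focus on one field, then capture its neighbor.
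- Show the mitochondrial channel in grayscale, which prints more clearly than red on black, and add a 10 µm scale bar.

For the legend, something like "Untreated mouse macrophages showing predominantly elongated mitochondrial networks, representative of three independent preparations" covers it.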